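A few weeks may be too long to keep frozen dendrotoxin, which neuroscientists use to block certain potassium channels. Stocks may lose strength, for reasons unknown, and neurons then seem hardly to need those channels at all.

Several hours is the wait for a plasma adduct called HPPTCA to finish labelling after acid is added. The acid probably opens its ring to leftover reagent, so a stable derivative gradually appears, and early measurements read low.

One signal fades and the other grows, but neither preparation stays as it was made.

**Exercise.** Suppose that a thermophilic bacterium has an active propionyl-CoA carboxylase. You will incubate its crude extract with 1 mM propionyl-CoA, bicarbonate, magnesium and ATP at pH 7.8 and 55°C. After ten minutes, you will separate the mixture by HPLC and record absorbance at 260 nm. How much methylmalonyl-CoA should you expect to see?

**Solution.** The product remains in a reactive mixture before measurement. Under such conditions, first forms dwindle while their successors gain. Methylmalonyl-CoA corresponds to the fading blocker, and methylmalonate to the growing derivative, except that this detector misses it. The peak may be small or absent, falsely suggesting no enzyme.

In hot crude extracts, the thioester can hydrolyze faster than it accumulates, without any downstream step. Look first for its own free acid. Use 40 mM [¹³C]bicarbonate, sample at 0, 5 and 10 minutes, dry, and derivatize with MTBSTFA for GC-MS. After natural isotope correction, [¹³C]methylmalonate at m/z 290 should rise, provided that ATP and propionyl-CoA are included.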